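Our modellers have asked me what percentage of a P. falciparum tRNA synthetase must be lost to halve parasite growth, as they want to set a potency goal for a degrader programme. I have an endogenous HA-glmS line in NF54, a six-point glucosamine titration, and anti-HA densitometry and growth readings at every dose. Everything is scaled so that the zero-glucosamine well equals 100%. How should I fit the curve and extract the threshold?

A quick fit could give the modellers a threshold that is wrong severalfold, because it would treat your zero-glucosamine well as wild type. The cassette can change expression on its own. Suppose growth halved at 20% of the starting HA signal. You would ask for 80% degradation, but if the line began at three times normal, that point would be 60% of wild type, a loss of just 40%. Such shifts are poorly charted across loci, so you cannot borrow a correction factor.

First, run unmodified NF54 beside independent tagged clones at every dose, including zero. Collect three or more biological replicates, matching parasite stage at harvest, since edited lines may cycle at a different speed.

Second, and most importantly, use an assay that sees the synthetase in both lines. Targeted mass spectrometry of shared peptides or an antibody to the enzyme itself will work. RT-qPCR in the unedited coding region, corrected for primer efficiency, is a fallback, but tell the modellers that RNA only stands in for protein.

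Third, normalise for input and rebuild the horizontal axis:

B = tagged at zero dose / NF54 at zero dose

r(d) = tagged at dose d / tagged at zero dose

W(d) = B × r(d)

Fourth, make sure that NF54 expression and growth stay flat across the doses you fit, and that your HA densitometry reproduces r(d).

Fifth, record growth for preferably three cycles or more, express it relative to untreated NF54, and plot it against W. Find the W at which depletion halves growth, and report a required loss of 100 × (1 − W) percent. Carry the uncertainty in B, r and W into your report.

Finally, inspect the curve before sending it. If B is about one, your original axis was sound. If B is high and low doses improve growth, you may be relieving overexpression, so do not force a monotonic fit. If W never falls much below one, these data cannot supply a threshold, and you need a stronger depletion system.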